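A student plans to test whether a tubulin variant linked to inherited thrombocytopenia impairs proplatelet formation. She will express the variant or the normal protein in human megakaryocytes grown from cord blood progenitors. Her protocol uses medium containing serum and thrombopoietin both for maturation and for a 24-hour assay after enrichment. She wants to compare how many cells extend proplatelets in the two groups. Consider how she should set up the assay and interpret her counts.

Proplatelet counts can reflect the assay medium as well as the cells. In at least some cultures from mouse marrow and fetal liver, more mature megakaryocytes extend proplatelets within 24 hours when serum is withdrawn.

Question 1. Why does this matter for her plan, and how far can she rely on it?

Answer: She needs enough proplatelet formation in her controls to see a reduction caused by the variant. Keeping serum by habit might lower that baseline and leave her few cells to score. However, the mouse results differ among laboratories, and the benefit has not been established for human cells. For her cultures, it is a reason to test the medium before testing the variant.

Question 2. How should she carry out that test?

Answer: She should first mature control cells in her normal medium, with serum and thrombopoietin, and enrich them on a density gradient. Next, she should divide the enriched cells, washing one portion into the normal medium and the other into serum-free medium. Cell density and thrombopoietin must match. After 24 hours, she should count the megakaryocytes bearing proplatelets, count all live megakaryocytes, and assess viability. The percentage is 100 times the first count divided by the second. She should do this for three independent preparations, using the serum lot intended for the main experiment.

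Question 3. Would a higher percentage be enough to justify changing medium?

Answer: It would not. If round cells die, the denominator shrinks and the percentage climbs even though no additional cell has made a proplatelet. The absolute number must rise too, and viability must remain acceptable. If all three conditions are met, she should mature both variant and control cells in serum and assay both without it. If any is missed, she should assay both in her original medium.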